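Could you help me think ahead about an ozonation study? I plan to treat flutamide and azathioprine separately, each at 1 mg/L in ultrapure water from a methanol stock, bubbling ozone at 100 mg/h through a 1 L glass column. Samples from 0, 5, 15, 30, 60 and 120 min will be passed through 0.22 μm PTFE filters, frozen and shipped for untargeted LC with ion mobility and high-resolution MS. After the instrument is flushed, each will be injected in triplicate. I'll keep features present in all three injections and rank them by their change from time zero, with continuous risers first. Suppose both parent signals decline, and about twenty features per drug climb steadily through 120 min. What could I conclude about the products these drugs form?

A steady rise shows that something accumulates, but it needn't come from the drug. Over two hours you supply 200 mg of ozone to about 1 mg of drug, leaving plenty to attack tubing, seals and trace contaminants. Their products would climb just as yours do. If samples are injected chronologically, carry-over or growing instrument background could do the same. Triplicate injections reproduce these signals, and time zero cannot correct for them. Among the thousands of features typical of untargeted MS, twenty background risers are quite plausible. Your ranking also demotes real intermediates that peak and are then oxidised further.

Methanol matters too. Even 0.1 mL is about 80 mg, enough to scavenge most hydroxyl radicals and shift the products towards direct ozone chemistry.

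You could conclude that the parents decline and that you have candidate features, but none is yet an established product, and a substantial share may be background. Run a drug-free ozonation with matched methanol, sampling, filtration and shipping, and randomise injections with blanks between them. Features rising with both drugs are especially suspect. Keep those absent from the control whose formulas and fragments fit the parent, such as retained CF3 for flutamide, and confirm key ones with standards.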